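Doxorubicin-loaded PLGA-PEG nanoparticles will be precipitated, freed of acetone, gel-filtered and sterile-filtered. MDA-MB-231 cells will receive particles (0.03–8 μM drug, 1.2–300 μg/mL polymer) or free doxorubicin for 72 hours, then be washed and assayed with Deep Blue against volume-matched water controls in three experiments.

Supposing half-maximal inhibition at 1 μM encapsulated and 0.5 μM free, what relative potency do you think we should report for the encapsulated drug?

Relative potency is the ratio of concentrations producing the same effect, provided that the drug causes the effect in both arms. Water controls do not account for the polymer, so carrier toxicity deserves consideration.

At 1 μM encapsulated doxorubicin, the polymer concentration is about 38 μg/mL, one eighth of the maximum. To shift the midpoint appreciably, that amount would have to suppress the viability signal substantially by itself. PLGA-PEG is generally well tolerated at such concentrations, and solvent removal followed by gel filtration leaves little acetone. Empty particles would confirm this, but any effect is more plausible near 300 μg/mL, well above the midpoint.

Incomplete release over 72 hours could make the particles appear weaker, and could readily account for a twofold difference. However, release is part of the formulation's performance, so it calls for no correction.

The relative potency to report is therefore 0.5 μM divided by 1 μM, or 0.5. Encapsulated doxorubicin is about half as potent as free doxorubicin, on a total-drug basis, in this 72-hour metabolic viability assay in MDA-MB-231 cells.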